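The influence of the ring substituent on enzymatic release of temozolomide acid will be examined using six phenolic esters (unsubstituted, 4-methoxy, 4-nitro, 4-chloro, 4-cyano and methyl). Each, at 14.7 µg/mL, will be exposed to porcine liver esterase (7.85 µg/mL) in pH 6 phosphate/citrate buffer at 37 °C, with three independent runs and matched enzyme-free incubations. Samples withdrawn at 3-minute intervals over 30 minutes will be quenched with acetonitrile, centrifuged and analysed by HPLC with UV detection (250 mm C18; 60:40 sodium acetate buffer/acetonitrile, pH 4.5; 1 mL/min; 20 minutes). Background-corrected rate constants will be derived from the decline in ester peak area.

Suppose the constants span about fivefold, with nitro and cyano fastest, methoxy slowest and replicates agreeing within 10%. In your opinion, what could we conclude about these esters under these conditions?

Each hydrolysis releases two UV-absorbing products, so the ester peak needs to represent ester alone. Temozolomide acid is largely ionised at pH 4.5 and should elute near the solvent front, well ahead of the neutral esters. A phenol could run closer, although a 250 mm column gives reasonable scope for separation. Any overlap would make loss appear slower, so it could not inflate the nitro and cyano rates. To create a fivefold spread by itself, the phenol would have to coelute with the slow ester and replace roughly 80% of its lost signal. That is unlikely given the strong imidazotetrazine chromophore, and such accidents would hardly fall in electronic order.

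The result can therefore be taken at face value. Enzyme-free incubations account for spontaneous hydrolysis and ring degradation, and the spread far exceeds the 10% replicate variation. With porcine liver esterase at pH 6 and 37 °C, the substituent tunes hydrolysis about fivefold. Electron-withdrawing groups accelerate it and methoxy slows it, consistent with a more electrophilic carbonyl and a better phenolate leaving group.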